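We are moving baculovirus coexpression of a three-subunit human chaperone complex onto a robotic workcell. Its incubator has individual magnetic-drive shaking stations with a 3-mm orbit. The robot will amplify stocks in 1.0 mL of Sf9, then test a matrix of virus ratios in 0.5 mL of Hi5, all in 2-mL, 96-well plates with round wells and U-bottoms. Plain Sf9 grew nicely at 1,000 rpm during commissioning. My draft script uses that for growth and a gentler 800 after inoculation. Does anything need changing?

Program 1,200 rpm for every culture step, and delete the slowdown. The liquid responds to orbit, speed, well shape and fill, so your stations need the same setting as an ordinary 3-mm shaker.

Your script cuts the mixing just when the cells become harder to suspend. Infected Sf9 swell, and a quarter more diameter means roughly 60% faster sinking. Meanwhile, 800 rpm supplies less than half the acceleration of 1,200. Even 1,000 supplies only about 70%, and can leave both Hi5 and infected Sf9 on the bottom. You could get uneven stocks, followed by apparent ratio effects that really reflect settling.

The recommendation traces to one laboratory, so recommission at 1,000, 1,200 and 1,400 using Hi5 and visibly swollen Sf9 at your actual fills. Inspect and sample immediately after stopping, because a plate waiting for the robot arm will settle anyway. Count the upper liquid, resuspend and count again. Accept a speed with no sediment, no increase in count, good viability and a dry seal, then check titer and yield against flasks.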